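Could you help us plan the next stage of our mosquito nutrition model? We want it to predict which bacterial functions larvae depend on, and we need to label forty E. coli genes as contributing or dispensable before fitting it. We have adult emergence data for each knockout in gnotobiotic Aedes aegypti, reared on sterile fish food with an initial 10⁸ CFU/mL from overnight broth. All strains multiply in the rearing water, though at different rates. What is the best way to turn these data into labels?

Rescreen all forty knockouts from about 10³ CFU/mL before assigning labels. At your present dose, a gene that matters substantially can appear to have no effect, probably because larvae feed on the broth-grown inoculum itself. No cutoff applied to those data will recover a completely hidden effect, and your model would learn false dispensability. A low start makes the bacteria produce nearly all their biomass from the larval diet.

Begin with a wild-type pilot at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL. Include bacteria-free larvae and any known defective mutant, and adopt the lowest dose at which wild type reliably yields adults. The default of 10³ rests on limited evidence from one pathway, so this check matters.

Wash the overnight cultures and make serial dilutions in sterile water. Multiply the target density by the final volume and divide by the stock density to get the volume needed. For 50 mL at 10³ CFU/mL, include 500 µL of a 10⁵ CFU/mL dilution. Confirm delivery by plating.

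Give every strain the same dose and food ration. Use 10⁸ CFU/mL as a rescue comparison, either concurrently or afterward on hits. To account for the different growth rates, measure CFU in the water on successive days and in washed larvae through the fourth instar.

Record emergence, stalled larvae, dead pupae and time to develop. Estimate each strain's effect on adulthood with a binomial mixed model, including random effects for independent experiment and any shared flask.

Then assign labels. Impaired development with normal counts earns a provisional "contributing," confirmed once complementation restores development. Keep that label if the high dose rescues the defect, since rescue is consistent with compensation by biomass. Impaired development with low counts stays "unresolved" while you test intermediate doses. Normal development from the low inoculum supports "no detected effect on this diet." Leave genes with only a normal high-dose result unlabeled.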